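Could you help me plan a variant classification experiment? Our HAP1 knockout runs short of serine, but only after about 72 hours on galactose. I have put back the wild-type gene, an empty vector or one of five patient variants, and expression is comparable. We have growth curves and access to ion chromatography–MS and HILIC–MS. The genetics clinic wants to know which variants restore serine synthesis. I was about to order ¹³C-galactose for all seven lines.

Order [U-¹³C₆]glucose instead. Your calls depend on every line having well-labeled 3-phosphoglycerate (3-PG), and galactose feeds that pool slowly. With weak labeling, rescued and unrescued lines could look alike. Glucose delivers label quickly, while the state acquired on galactose can persist through a short pulse.

Grow all seven lines in ordinary galactose for 72 hours, seeding slow growers more densely. Add a small volume of concentrated tracer straight to the spent medium, at the lowest piloted dose that labels 3-PG well. Extract separate triplicates after 10 and 30 minutes.

For 3-PG, phosphoserine and serine, compute M+3/(M+0 + M+1 + M+2 + M+3) after natural-abundance correction. If 3-PG labeling varies among lines, divide by it as an approximate adjustment. A variant that rescues should resemble the wild-type add-back in product labeling.

Experience with this design is limited, so run the empty vector and wild type first, including unpulsed pool sizes. If their pools differ but their labeling does not, glucose may be reversing the defect, and you should not classify variants from the pulse.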